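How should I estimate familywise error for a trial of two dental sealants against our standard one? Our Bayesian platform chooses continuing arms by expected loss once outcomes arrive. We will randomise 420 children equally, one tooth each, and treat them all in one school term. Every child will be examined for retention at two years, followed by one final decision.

Correlated teeth would be most people's concern, but each child contributes only one. Your platform raises another possibility, because letting results govern further sampling can inflate false positives even at a fixed total. The probable reason is that a dropped arm retains its chance early estimate, and the remedy would be a larger first stage.

That requires outcomes to arrive while there is still sampling to redirect. All your children will be treated long before the first result, and all will be examined, so no arm can be cut short.

Treat this as an ordinary single-stage design. Simulate 5,000 trials with 140 children per arm and equal retention rates, apply your final rule, and count the fraction naming either new sealant as better.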